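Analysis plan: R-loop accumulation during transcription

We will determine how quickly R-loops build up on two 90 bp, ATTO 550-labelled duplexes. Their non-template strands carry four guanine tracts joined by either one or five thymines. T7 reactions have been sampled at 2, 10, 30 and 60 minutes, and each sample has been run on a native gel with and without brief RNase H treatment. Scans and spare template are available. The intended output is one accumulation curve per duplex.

Signal lost to RNase H is unsuitable for these curves. The faster-migrating R-loop, which forms first, contains a DNA G-quadruplex and can partly survive mild digestion. Subtraction could therefore distort curve shape and selectively depress the one-thymine curve.

Each point will instead equal 100 × (faster band + slower band) / total DNA signal in the undigested lane, under direct dye excitation. We will also plot the species individually against time.

Inclusion will depend on three controls. Both bands should be absent when 1 mM ITP and 4 mM GMP replace GTP. Only the slower should be absent with 7-deaza-GTP and GMP. Both should lie well above an untranscribed quadruplex marker, prepared by cooling from 95 °C at 1 °C per minute in 100 mM KCl with 40% PEG-200. Conflicting outcomes will prompt a test for labelled RNA.

Because laboratories disagree about the extent of protection, we will digest both templates for increasing times at 25 °C and 37 °C, running the marker alongside. Resistance will be reported separately and will not serve as a correction factor.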